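Can a good gene-silencing RNA lose a ranking because of where its target sits? When targets are attached behind a fluorescent gene, distant sites tend to show weaker silencing, possibly because translation continues after cutting. Each competitor's score carries a handicap unrelated to its merit.

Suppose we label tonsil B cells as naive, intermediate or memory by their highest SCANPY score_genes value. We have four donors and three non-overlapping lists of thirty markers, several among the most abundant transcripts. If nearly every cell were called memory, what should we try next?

Again we are ranking competitors with unequal handicaps, this time because each is measured against a different background. Whichever background is kindest can decide the contest. Our lists correspond to the silencing RNAs, and marker abundance to target position. SCANPY subtracts controls drawn from 25 expression bins, and the top bin is so wide that its upper third scores too high and the rest too low. If the memory list benefits most, we would overlook naive cells that are really there.

So binned controls give each list its own offset, which can sweep related states into one label even without shared genes. We cannot relocate a marker as we could a target, so we change its controls. Make Adjusted Neighborhood Scoring your default. Pool the donors, sort genes by mean log-normalized expression, and drop markers in the top 50. From each remaining marker, subtract the average of the 100 consecutive non-signature genes that best match its mean. Average those differences within each cell, and only then take the highest score.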